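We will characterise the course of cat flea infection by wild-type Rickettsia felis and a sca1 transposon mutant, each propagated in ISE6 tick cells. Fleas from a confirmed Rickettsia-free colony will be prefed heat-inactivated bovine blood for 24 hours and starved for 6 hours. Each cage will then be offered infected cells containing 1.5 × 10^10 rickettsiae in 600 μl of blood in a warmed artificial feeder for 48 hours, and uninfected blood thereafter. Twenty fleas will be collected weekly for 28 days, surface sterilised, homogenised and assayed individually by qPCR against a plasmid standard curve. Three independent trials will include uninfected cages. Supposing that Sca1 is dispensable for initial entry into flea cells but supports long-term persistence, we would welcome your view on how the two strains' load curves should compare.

Your hypothesis separates establishment from maintenance, so the main consideration is whether the assay can see them separately. The meal contains 2.5 × 10^7 rickettsiae per microlitre, and qPCR will count organisms in the gut lumen, including dead ones, as well as those inside cells. Surface sterilisation will not remove that signal. It could dominate immediately after exposure, so equal loads then would show equal ingestion without proving equal entry. However, cat fleas feed and defecate frequently, and several days on clean blood should clear most free inoculum. Residual DNA might soften an early difference, but is unlikely to conceal a substantial persistence defect for four weeks.

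Fleas sharing a feeder can also reacquire rickettsiae from their cage mates, which could prop up the mutant population. To erase the difference, that would have to replace organisms about as fast as they were lost. Such exposure should be small beside the original meal, and newly acquired mutants would have the same defect, so I would not expect it to alter the ranking.

I would expect both strains to be acquired, with broadly similar initial loads and prevalence, followed by diverging curves. Wild type should maintain its load or increase towards a plateau, possibly after a dip as the meal clears. The mutant should level off lower or decline, with the clearest gap in the later samples, around days 14 to 28. It need not disappear, and the hypothesis does not fix the size or onset of the gap. Report the proportion of positive fleas alongside load among positives, since poor persistence could affect either. If your first collection is on day 7, the curves may already have separated without implying an entry defect. A collection at the end of the 48-hour feed would confirm comparable uptake, while entry itself would need midgut imaging.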